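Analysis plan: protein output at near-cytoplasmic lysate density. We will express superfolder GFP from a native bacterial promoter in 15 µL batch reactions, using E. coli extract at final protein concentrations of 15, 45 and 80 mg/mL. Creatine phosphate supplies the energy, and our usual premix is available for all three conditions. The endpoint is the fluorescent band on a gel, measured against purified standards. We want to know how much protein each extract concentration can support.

First, titrate nucleoside triphosphates (NTPs) separately at every extract concentration, because their optimum rises with extract. Test 1×, 2× and 3×, where 1× is 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Retune magnesium around each winner, repeat on separate days, and compare the optimized yields. A fixed premix could make the densest extract look several times less productive than the dilute one. We expect doubled or tripled NTPs to recover much of that loss, even though such levels inhibit ordinary reactions.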